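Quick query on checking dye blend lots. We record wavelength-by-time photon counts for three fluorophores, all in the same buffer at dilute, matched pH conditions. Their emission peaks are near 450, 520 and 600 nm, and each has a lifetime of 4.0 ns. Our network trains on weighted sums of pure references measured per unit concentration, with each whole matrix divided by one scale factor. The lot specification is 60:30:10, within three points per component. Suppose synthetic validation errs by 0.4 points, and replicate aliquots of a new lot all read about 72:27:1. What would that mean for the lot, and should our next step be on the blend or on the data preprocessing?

We should first ask whether the scaling could distort composition. Dividing a whole matrix by one number removes overall intensity but leaves the relative contributions of the dyes untouched. Because our references are measured per unit concentration, differences in brightness are already built into the training mixtures. We would have trouble if each pure reference were normalized separately before summing, but scaling the summed matrix does no such harm.

The identical lifetimes mean that the time axis gives us essentially no help in separating the dyes. We hardly need it, though, with peaks 70 and 80 nm apart. Even with overlapping tails, those spectra are distinct enough that a 10% component should not disappear into its neighbor. The 0.4 point error supports that, although it only describes mixtures that add as the references do.

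Could the real blend fail to add that way? Matched buffer and pH remove the obvious reasons for spectral or brightness shifts. Energy transfer and reabsorption should be negligible in dilute solution, and both would tend to drain the blue emission in favor of the red, whereas we see the opposite. Instrument drift would be shared by all the aliquots, so their agreement cannot exclude it. However, red has fallen from one sixth of blue to one seventy-second, which would take a twelvefold change in relative response, and nothing here suggests such a fault.

That leaves blue 12 points high, red 9 points low and green at its limit. Missing red alone would give about 67:33:0, so the blue to green ratio also looks wrong.

We should treat the lot as out of specification, with too little fluorescent 600 nm dye and too much 450 nm dye. That reading is very likely right. Our next step is on the blend: hold the lot and trace its component stocks and dispensing. The preprocessing can stay as it is.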